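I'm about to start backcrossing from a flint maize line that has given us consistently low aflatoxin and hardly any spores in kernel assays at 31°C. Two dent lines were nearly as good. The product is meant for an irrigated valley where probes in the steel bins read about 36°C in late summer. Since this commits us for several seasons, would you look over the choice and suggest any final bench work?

Hold the backcross until all three lines have been tested at bin temperature. Kernel resistance seen at 31°C can be gone by 35°C, a temperature at which Aspergillus flavus still contaminates grain heavily. Your flint could be no better than a susceptible line in those bins. The evidence is too limited to say how likely that is, but checking costs far less than breeding from the wrong donor.

1. Compare the flint and both dents at 31°C and, given your probe records, 36°C on the same days. Add resistant and susceptible checks and autoclaved kernels to each set.
2. Start with whole, viable grain and a valley isolate. Standardise on 10 g per flask, 25% moisture, gas-permeable closures and five days. Use three or more replicates, then repeat the whole run.
3. Quantify aflatoxin alongside spores. The flint's sparse sporulation could persist even after its toxin resistance has failed.
4. Verify that the checks differ at 31°C, and retain the hot results even if that gap closes. A rise with heat confined to living grain implicates host resistance. Scant toxin in autoclaved grain suggests that the fungus was held back, so clean samples would prove little. Autoclaving may also disrupt wax and cuticle, so avoid attributing the difference solely to the embryo.
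5. Take logs, test line, temperature and their interaction, and compare lines at each temperature. Then calculate score = max(mean toxin at 31°C, mean toxin at 36°C). Prefer the donor with the lowest score, even if it was previously a runner-up. If none resists when hot, bring in other donors.
6. Challenge the remaining candidates in a separate assay after cutting shallowly over the embryo, to learn whether protection survives injury.

This plan addresses mature grain at steady temperatures. Any claim about the standing crop requires field trials.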